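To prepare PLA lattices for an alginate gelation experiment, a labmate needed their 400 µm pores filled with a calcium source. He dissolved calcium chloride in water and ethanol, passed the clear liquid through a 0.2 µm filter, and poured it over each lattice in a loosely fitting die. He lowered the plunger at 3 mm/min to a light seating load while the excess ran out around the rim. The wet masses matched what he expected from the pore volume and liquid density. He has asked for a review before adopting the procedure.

Pressing at an ordinary testing speed is the usual approach, and it has a flaw when a draining die holds concentrated ceramic slurry. Water has time to escape while the particles stay behind, which probably leaves a paste too stiff to enter even large pores. The machine reaches its load, but little ceramic gets inside. That job calls for about 100–200 mm/min all the way to the target force.

Here the calcium chloride is fully dissolved and the liquid has been filtered. There are no suspended grains to pack together. Whatever runs past the plunger has the same composition as whatever remains, so the liquid is just as runny at the end of the stroke as at the start. His 3 mm/min is fine, and the wet masses can be read in the normal way as evidence of filling.

He should adopt the procedure as written. For each batch, he can divide the mass gained by the liquid density and compare that volume with the pore volume, weighing promptly to limit evaporation.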